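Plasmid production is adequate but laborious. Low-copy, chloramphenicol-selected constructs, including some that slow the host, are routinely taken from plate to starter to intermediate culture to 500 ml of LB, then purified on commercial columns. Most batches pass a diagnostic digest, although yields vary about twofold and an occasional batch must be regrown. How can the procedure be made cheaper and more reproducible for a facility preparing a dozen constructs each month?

Drop the intermediate culture and start every batch from a verified frozen seed. This saves handling and limits the repeated growth that favours mutants of burdensome constructs.

1. Sequence each plasmid completely once, and freeze single-use glycerol aliquots from that same culture.
2. Grow one aliquot in 5 ml for 6 to 8 hours, then dilute 1:500 for overnight production. Keep chloramphenicol at 25 µg/ml for stable constructs. For difficult constructs, repress expression, use 30 °C and allow longer.
3. Replace 500 ml of LB with 150 ml of Terrific Broth in a 1 litre baffled flask, which usually gives similar biomass.
4. Load columns by pellet weight, following the kit's low-copy protocol with doubled lysis buffer volumes, since incomplete lysis makes yields erratic.
5. Freeze the pellets, and miniprep and digest a sample before committing a column. Process those that pass in one or two monthly sessions.
6. Make the resuspension, lysis and neutralisation buffers yourself and buy columns in bulk.

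If a failed batch has a backbone about 1.3 kb too large, sequence it for host IS10 upstream of cat, which chloramphenicol can select in burdensome pSU-type constructs. If it's there, restart from an unaffected clone at about 10 µg/ml in plates and broth, checking that this stops the untransformed host.

Trial the new procedure on two easy and two difficult constructs, recording yield per gram. Twofold variation is ordinary, but sequence batches of the slow growers, especially if one suddenly grows well, because digests miss small mutations. Return to LB for any that do worse in rich medium. Skip chloramphenicol amplification, which is ineffective in resistant cells.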